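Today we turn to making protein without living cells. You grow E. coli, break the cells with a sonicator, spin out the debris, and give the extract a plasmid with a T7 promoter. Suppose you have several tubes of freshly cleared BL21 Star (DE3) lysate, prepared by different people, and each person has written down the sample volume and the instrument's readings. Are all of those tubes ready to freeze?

It is tempting to say yes, because this strain is known for working without run-off, the warm incubation that follows clarification. But that reputation holds at optimal lysis. Sonicate twice as much and the extract loses activity, and now the step you skipped becomes useful, even with T7 polymerase.

So work out joules per milliliter for each tube. For 1 ml on ice, with a 3 mm probe at half amplitude, pulsing ten seconds on and ten off, about 540 is right. Freeze those tubes as they are. A tube near 1,070 should spend an hour at 37°C. Then spin it at 12,000 × g for ten minutes at 4°C and flash-freeze the supernatant. Other equipment needs its own calibration.

Why does this help? Perhaps it clears nucleic acids and debris released by harsh lysis, but that idea is untested. The size of the recovery is also uncertain, so don't count on getting everything back. When in doubt, treat half a batch and see which half makes more of your protein.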